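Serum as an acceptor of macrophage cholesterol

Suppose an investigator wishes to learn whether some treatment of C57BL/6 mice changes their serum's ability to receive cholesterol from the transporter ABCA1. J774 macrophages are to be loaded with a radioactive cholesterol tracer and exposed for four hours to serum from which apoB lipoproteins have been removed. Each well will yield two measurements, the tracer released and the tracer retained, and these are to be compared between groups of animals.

The appropriate measure is the extra efflux produced by cAMP, obtained by assaying every serum on both induced and uninduced cells. Since cAMP induces ABCA1, it is tempting to attribute all efflux from induced cells to that transporter. Yet in this system induction adds two percentage points or less, at most about one fifth of the whole. Groups with nearly identical totals can therefore differ in their increments. The increment may be small because mouse serum offers little pre-beta HDL, although weak induction or existing ABCA1 activity could also explain it, in which case it would understate the transporter's contribution.

To prepare the acceptor, treat serum with 0.4 volumes of 20% PEG 8000 in 200 mM glycine, pH 7.4. Use the cleared supernatant at 2.8%, the equivalent of 2% serum. Culture labelled cells for 16-18 hours in the presence or absence of 0.3 mM cpt-cAMP, then measure efflux over four hours in triplicate.

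Both sets of cells need serum-free blanks and lipid-free apoA-I controls on the same plate. Poor stimulation of efflux to apoA-I means that the cells or induction need attention. Severalfold stimulation shows that induction succeeded, even if the serum response is close to nothing.

For each well, percent efflux = 100 × medium counts / (medium + cell counts). Correct each condition with its own blank, and subtract the uninduced mean from the induced mean. The standard error of this difference is sqrt(s1²/n1 + s2²/n2 + sb1²/nb1 + sb2²/nb2), where s is a standard deviation, n is a well count and b denotes the blanks.

Noise will make some differences negative, and these belong in the average. Choose well and animal numbers from pilot variation so that a fraction of a point can be resolved, and treat the animal as the replicate. Present the induced total, the uninduced total and their difference in percentage points, and use that difference as the proxy for ABCA1.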